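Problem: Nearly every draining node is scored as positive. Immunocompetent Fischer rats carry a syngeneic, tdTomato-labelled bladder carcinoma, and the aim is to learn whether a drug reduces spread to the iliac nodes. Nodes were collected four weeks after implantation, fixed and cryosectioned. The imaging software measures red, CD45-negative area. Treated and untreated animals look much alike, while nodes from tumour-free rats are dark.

Likely cause: Follicular dendritic cells (FDCs) can retain tumour-derived tdTomato without any metastasis. They are CD45-negative, so your software accepts them, making the groups look alike. Tumour-free rats supply no reporter and cannot expose this error.

Remedy:

1. Compare animals with matched primary tumour sizes, recording weights and days since implantation. A fixed collection day confuses slower growth with reduced spread.
2. Stain at least three separated levels per node for CD21/35 and IgD, using reagents validated in rats, and add DAPI.
3. Exclude red meshwork that follows CD21/35-bright networks within IgD-outlined follicles. This is the essential correction.
4. Stain adjacent sections for CD169 and LYVE-1 to identify macrophages and lymphatics, and discard puncta inside macrophages.
5. Working blinded, count intact, nucleated, reporter-filled cells lacking these markers. Use confocal z-stacks near follicles, and classify each rat by a prespecified cutoff.

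Check: The evidence comes from one mouse mammary model, so confirm that it applies to your rats. Measure FDC-associated red area separately to see how much it contributed to the original scores.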